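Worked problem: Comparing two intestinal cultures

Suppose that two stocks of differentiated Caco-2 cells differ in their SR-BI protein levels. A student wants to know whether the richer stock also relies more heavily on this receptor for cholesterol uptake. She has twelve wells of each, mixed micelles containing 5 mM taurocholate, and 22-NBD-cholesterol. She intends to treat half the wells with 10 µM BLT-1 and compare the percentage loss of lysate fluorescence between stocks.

Both stocks may appear independent of SR-BI, however many wells she uses. Micellar NBD uptake tends to stay at its vehicle level under BLT-1, whereas uptake of 21-methylpyrenyl-cholesterol falls to less than about 40% of vehicle. Her most useful decision is to change tracer.

She should confirm in each stock that raising taurocholate from 2 to 5 mM strongly increases uptake of 5 µM pyrene probe over three hours. She should then pilot BLT-1 with both analogues. Reduced pyrene with steady NBD supports specific inhibition. For each stock, percentage inhibition is 100 × (1 − treated/vehicle), after blank subtraction. The pyrene effects and their variance then determine how many independent cultures the comparison needs.

Before treating NBD as a measure of passive entry, she must test its sensitivity to carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Large ezetimibe doses can lower its uptake in Caco-2 cells, as can removing SR-BI from mouse macrophages.

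The pilot is essential because the evidence is slight and varies by laboratory, and receptor-rich cells may behave differently.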